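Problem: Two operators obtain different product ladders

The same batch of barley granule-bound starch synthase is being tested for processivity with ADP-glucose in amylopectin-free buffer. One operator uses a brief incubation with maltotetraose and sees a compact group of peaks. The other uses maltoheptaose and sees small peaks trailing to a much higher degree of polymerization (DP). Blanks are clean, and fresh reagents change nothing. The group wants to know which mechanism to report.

Repeat the assay with an acceptor of DP8 to DP10 beside a short one such as maltotriose. Both ladders may be real, because this enzyme seems to switch from distributive to modestly processive near DP8. Brief maltotetraose reactions stay below that length. Maltoheptaose cannot settle the matter, since its first product reacts about three times faster, roughly tripling early second additions even if every chain is released.

Use 5 mM acceptor and 7.5 mM ADP-glucose. Begin sampling at a few percent conversion, and allow maltotriose several hours at 1 mg/mL enzyme. Watch for DP7 to pile up before a tail emerges. Discard samples taken after donor depletion, for which growing peaks below the starting length are a warning.

Next, obtain relative rates k for each length at equal, subsaturating concentration. Integrate dc(n)/dt = k(n−1)c(n−1) − k(n)c(n) to predict distributive molar concentrations, trying different rates for unmeasured chains. Overlay both reactions at matched glucose incorporation.

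Finally, plot the long acceptor's proportion of products with two or more additions against conversion. A positive intercept favors processivity, although it does not directly show retention. Report short and long chains separately.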